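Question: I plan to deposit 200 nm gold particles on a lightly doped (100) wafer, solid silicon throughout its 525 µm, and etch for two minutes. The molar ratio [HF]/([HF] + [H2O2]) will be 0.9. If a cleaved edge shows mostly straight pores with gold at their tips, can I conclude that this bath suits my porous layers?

Best answer: You are trying a single reagent dose, and a generous dose can give less of what you want. Chemists labelling ketones in natural organic matter find, for unknown reasons, that a large excess works almost as poorly as too little.

Gold-assisted etching has such a trap. In silicon 12–18 nm thick on oxide, even an HF-rich bath cuts sideways slits at about 150 mM peroxide, and round pores need about 20 mM. That behaviour belongs to ultrathin films, probably because the particle meets an oxide floor with oxidant to spare.

Your wafer has no such floor, so the gold always has silicon beneath it. The ordinary guideline of a ratio above 0.7 applies. Take the cross-section at face value and use the bath.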